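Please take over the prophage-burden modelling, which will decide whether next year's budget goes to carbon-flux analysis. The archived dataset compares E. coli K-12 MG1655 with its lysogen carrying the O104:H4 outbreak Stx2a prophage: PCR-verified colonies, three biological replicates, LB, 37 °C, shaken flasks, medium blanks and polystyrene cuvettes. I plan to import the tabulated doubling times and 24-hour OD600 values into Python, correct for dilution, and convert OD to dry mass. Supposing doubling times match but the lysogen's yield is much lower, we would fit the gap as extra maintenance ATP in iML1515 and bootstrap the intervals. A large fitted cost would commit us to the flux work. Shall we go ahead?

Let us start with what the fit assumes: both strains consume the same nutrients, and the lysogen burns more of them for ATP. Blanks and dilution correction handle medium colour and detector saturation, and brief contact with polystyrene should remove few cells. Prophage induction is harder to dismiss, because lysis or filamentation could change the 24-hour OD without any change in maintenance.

Could the lysogen have made its biomass and then lost it? A constant ATP drain large enough to cut yield sharply would probably slow growth too, yet we are supposing that doubling times match. Spontaneous induction as growth ends would fit both observations. This prophage carries lysis genes, so the culture could track its parent, peak around the start of stationary phase and then partly clear. Our two tabulated numbers would hide that decline, and iML1515 would report burst cells as maintenance ATP.

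We should hold the fit and the budget until we have full 24-hour LB curves for both strains, from the raw records or a repeat. We should also take viable counts across stationary phase, to distinguish death from altered cell shape. If the lysogen peaks and then falls in both, lysis is the likely cause, and that gap cannot justify the flux work.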